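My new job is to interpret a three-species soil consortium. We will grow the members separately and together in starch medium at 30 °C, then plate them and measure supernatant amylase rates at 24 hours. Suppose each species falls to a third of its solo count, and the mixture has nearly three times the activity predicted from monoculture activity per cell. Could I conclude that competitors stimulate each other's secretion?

That prediction takes a ratio measured in a large population and applies it to a smaller one. It holds only if output is proportional to numbers. Where accumulated product reaches a ceiling, additional cells enlarge the denominator and nothing else, and a much smaller population can deliver almost the same total.

Amylase from soil starch degraders can level off like this, probably because breakdown products repress expression. If my three remain on their plateaus, each will contribute nearly its full solo activity while I credit it with a third. That would produce the entire threefold excess, and I would be reporting stimulation where there was only competition.

So I can't interpret the excess until I know how activity varies with density in each species alone. I'll first confirm that rates add in mixed supernatants, allowing for dilution. Then I'll grow all three separately to final densities spanning their solo and consortium counts, keeping starting starch and harvest time fixed. For each, I'll fit V(n) = un/(K + n), where n is density, u the plateau and K the half-saturation density, and compare that with a proportional fit.

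My expectation will be the sum of those curves at the consortium counts. Only an excess beyond fitting and counting error would suggest altered secretion. Beside it I'll report the plain sum of monoculture activities, which should suffice if all three stay on their plateaus.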